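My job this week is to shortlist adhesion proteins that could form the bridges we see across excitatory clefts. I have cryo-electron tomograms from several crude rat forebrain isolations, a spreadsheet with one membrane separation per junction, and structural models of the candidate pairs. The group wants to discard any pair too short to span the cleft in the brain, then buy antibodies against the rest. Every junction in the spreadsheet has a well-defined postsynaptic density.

Everything hangs on the cutoff, and the spreadsheet doesn't tell me whether each postsynaptic membrane is closed. Where only an open fragment remains, the separation can be around 40 nm instead of the native 31 or so, however good the density looks. Using the column average, I might reject a pair that reaches perfectly well in the brain.

So I'll cover the widths, reopen the volumes and add a column for closed, open or unclear. Closed compartments should sit near native spacing, which gives me a control inside every isolation. I'll get separate means, see whether open minus closed holds up from one isolation to the next, and compare the closed ones with intact synapses. If both kinds are off, buffer, tissue and measurement choices need checking first.

My cutoff will come from the validated closed junctions, measured between facing surfaces and allowing for their spread. Evidence for the widening is sparse, so I won't apply a stock correction. Nor will I infer that wider clefts have lost particular proteins, since that explanation is untested.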